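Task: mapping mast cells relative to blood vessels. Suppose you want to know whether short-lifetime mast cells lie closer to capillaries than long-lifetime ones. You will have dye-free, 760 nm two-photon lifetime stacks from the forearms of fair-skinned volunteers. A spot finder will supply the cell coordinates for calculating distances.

Before measuring distances, check whether long-lifetime cells' photon counts reach the finder's threshold or background, comparing groups at matched depth and power. In living dermis, unlike unsensitized culture, these presumed mast cells are less than half as bright as short-lifetime ones, so your map may omit some.

If they clear both comfortably, proceed. Otherwise, try a lower threshold or safety-checked longer exposure, although neither is a proven fix. Check added objects' size, shape, granularity and lifetime for elastin or other cells. Then recalculate distances and report any shift as setting-dependent.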